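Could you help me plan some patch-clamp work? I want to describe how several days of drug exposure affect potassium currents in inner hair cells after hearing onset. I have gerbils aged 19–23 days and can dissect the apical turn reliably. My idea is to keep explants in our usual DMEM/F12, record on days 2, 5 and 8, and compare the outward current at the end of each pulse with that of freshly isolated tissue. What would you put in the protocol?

Change the calcium and add cultured controls, or you may credit the drug with changes caused by the medium. Its roughly 1.1 mM calcium keeps most transducer channels closed at rest. Deprived of that depolarising input, untreated cells should lose fast BK current by about day 5 and develop around 100 pA of the immature inward rectifier I_K1 by day 8.

1. Grow explants on collagen-coated coverslips at 37 °C. Use 100–150 µl DMEM/F12 with 10 mM HEPES, ampicillin and either 2% or 7% serum. Your apical cells should be patchable throughout.
2. Bring free calcium to about 40 µM, as in endolymph, with approximately 2.2 mM HEDTA. Confirm it in the complete medium. This protects BK better than 40 mM potassium does, though perhaps incompletely.
3. Include drug and vehicle groups in low calcium on every recording day, alongside ordinary-medium controls and acute tissue.
4. Step from −84 mV to near −25 mV and take BK at 0.7–1 ms. Subtract this from the current at about 160 ms to obtain the delayed rectifier. Your end-of-pulse measurement alone could stay large after BK has gone.
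5. At −124 mV, take peak minus steady deactivating inward current as KCNQ4. Whether this declines in explants remains unconfirmed.
6. Hyperpolarise from −64 mV to reveal I_K1, which activates and rectifies inwardly. Do not estimate leak at very negative potentials, because you would remove real current. Resting voltage cannot substitute for this test, as I_K1 can take over from KCNQ4.
7. Give another low-calcium group 50 µM d-tubocurarine to block transduction. Expect BK loss and a variable I_K1 of several hundred picoamperes by day 8. If your drug blocks transduction or depolarises cells, it could also shift these currents indirectly.

These timings and sizes come from small numbers of cells, so let your own controls set the baseline.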